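How does a tool earn the word "specific"? I have been reading about KB1691, a sensor for the signalling protein Gs. It also responds when receptors activate the related Gq/11 proteins, although nobody knows whether it binds them. The combined signal gets booked as Gs. My lesson is that specificity covers only the alternatives and circumstances that somebody examined.

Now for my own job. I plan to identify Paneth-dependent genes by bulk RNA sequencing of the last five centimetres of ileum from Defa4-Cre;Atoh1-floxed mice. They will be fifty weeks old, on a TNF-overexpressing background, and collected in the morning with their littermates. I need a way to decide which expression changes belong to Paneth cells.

The cross is my sensor, and any other Atoh1-dependent lineage is a potential Gq/11. If those cells vanish, mucin and hormone transcripts will fall, lengthening my "Paneth-dependent" list falsely.

The analogy cannot tell me whether they do. The limited observations on this cross say yes: Paneth-restricted loss in youth gives way to general secretory loss in the older small intestine, with the colon left intact.

Pharmacologists can silence their unwanted signal with an inhibitor, whereas I need a different cohort. I will first establish what is absent at fifty weeks, staining adjacent tissue for lysozyme, MUC2, chromogranin A and DCLK1 and counting per crypt-villus unit. Then I will add mutants and controls aged 6–10 weeks, validate them likewise, and draw my Paneth list from those.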